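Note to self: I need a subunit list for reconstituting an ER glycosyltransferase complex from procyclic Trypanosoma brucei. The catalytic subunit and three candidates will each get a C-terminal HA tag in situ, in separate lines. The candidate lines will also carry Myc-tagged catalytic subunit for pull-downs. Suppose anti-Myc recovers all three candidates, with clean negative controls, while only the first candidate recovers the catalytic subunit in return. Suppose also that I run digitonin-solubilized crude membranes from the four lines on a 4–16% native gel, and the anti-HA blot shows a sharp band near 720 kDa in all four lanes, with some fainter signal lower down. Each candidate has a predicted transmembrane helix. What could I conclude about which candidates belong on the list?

Start with what goes into the tube. Crude procyclic membranes contain ER along with plenty of mitochondrial membrane, and digitonin preserves large complexes from both. Membrane proteins can stick to beads or share incompletely dissolved patches of membrane. Your clean controls argue against bead binding, so the anti-Myc result supports association of all three candidates with the catalytic subunit, though not necessarily direct contact.

In the reverse direction, the HA tag has to reach the antibody. It could be buried in the assembled complex, or most of that candidate could be free or engaged elsewhere. The two failed reciprocals are therefore weak grounds for exclusion, although labs report mixed results on whether genuine subunits co-precipitate in only one direction. The predicted helices do little to separate subunits from neighbours.

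Next the extract enters the native gel, where it is tempting to let the shared band settle things. But everything else in those membranes runs and transfers too, including abundant respiratory complexes and ATP synthase, which form concentrated bands in this general size range. Even weak antibody binding to one of them could give a sharp signal in every lane. All four lines carry HA, so none shows what the blot looks like without it. One shared complex and one background band predict the same picture, and your tagged proteins could really be in the fainter material below.

Even if the band depends on HA, matching mobility would not prove that it contains the catalytic subunit in each candidate line. Removing that subunit through its Myc tag should take genuine partners with it, although an untagged allele could leave some behind.

I would list the first candidate as a probable subunit and the other two as provisional, giving the 720 kDa band no weight yet. Run untagged parental membranes on the same blot, and compare Myc-depleted with mock-depleted extracts from the candidate lines. Promote each candidate whose band is absent from the parent and reduced by depletion. I am fairly confident of the first and undecided on the others, and membership alone would not show that any is needed for activity.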